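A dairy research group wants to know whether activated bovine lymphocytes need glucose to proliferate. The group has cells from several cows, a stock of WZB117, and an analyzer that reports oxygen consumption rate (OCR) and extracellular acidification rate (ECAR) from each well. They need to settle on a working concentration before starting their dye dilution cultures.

The selection rule follows from what feeds each signal. With glutamine present and glucose absent, cells respire without importing glucose. A pure transport blocker should therefore leave OCR unchanged. Read OCR before and 25 minutes after dosing, and correct for drift using vehicle:

R = (OCR after/OCR before) for drug ÷ (OCR after/OCR before) for vehicle.

Adding glucose to 1 g/L then produces a rise, ΔECAR, which 4.5 g/L 2-deoxyglucose should reverse if it is glycolytic. The fraction blocked is:

I = 1 − ΔECAR(drug)/ΔECAR(vehicle).

Selectivity thus requires I near 1, with R and viability within vehicle variation. Evaluate these at 1, 5, 12.5, 25, 50 and 100 µM, then recheck under culture conditions.

Simply choosing a low, survivable dose fails whenever R falls before I approaches 1. For WZB117 in activated human CD4+ T cells, those points lie near 1 and 100 µM respectively. The evidence is inconsistent across labs, so measure both curves in cattle cells. Possibly no concentration will qualify, and proliferation must then be tested by withdrawing and restoring glucose.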